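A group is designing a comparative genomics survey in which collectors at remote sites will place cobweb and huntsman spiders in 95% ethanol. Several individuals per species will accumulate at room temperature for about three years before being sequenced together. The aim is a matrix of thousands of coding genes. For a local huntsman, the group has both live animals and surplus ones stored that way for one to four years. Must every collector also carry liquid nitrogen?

A gene enters a transcriptome matrix when enough of its RNA survives to be copied, sequenced and recognised. The relevant measure of preservation is therefore gene recovery. For these families, good extracts made after years in room-temperature 95% ethanol supply a few thousand shared single-copy genes, so insisting on freezing could needlessly restrict the survey.

Recovery depends first on getting a good extract, which gives us a pass rate to measure. Blot a few stored local huntsmen of different ages and grind each over liquid nitrogen, with a fresh one as control. Extract with 900 µl of TRIzol and 8 µl of glycogen, and screen by capillary electrophoresis. This consumes the animals, so vouchers must be separate.

Recovery also rises with sequencing effort. Sequence amplified cDNA from the passing extracts, then equalise read numbers before comparing complete conserved (BUSCO) genes and orthologs.

If the control fails, repair the procedure and repeat. If only the control works, arrange freezing or sequence DNA. If the stored samples come close, send out ethanol and request enough spares to cover failures.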